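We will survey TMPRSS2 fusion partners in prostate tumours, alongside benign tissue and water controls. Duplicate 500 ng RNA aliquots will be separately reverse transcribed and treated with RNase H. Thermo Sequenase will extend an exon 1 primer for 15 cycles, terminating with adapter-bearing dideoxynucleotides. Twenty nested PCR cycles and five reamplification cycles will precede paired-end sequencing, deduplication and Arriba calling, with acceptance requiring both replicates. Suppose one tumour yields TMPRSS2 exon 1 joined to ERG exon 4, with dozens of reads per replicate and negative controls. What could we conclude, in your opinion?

My first question is whether the workflow could have manufactured this junction. Reverse transcriptase can switch templates, and incomplete products can prime on other molecules during PCR. With an abundant transcript such as TMPRSS2, I'd expect some chimeras. But those tend to be scattered across partners and positions, often at short stretches of shared sequence. To explain this result, they would have to join the same two exact splice boundaries in separate reverse transcriptions, and happen to recreate the commonest TMPRSS2-ERG isoform in prostate cancer. That seems very unlikely. Misalignment is similarly weak, since the genes aren't close homologues and reads extending well into ERG should map clearly.

Next I wonder whether dozens of reads might represent very few molecules. The 15 single-primer cycles copy linearly, and one cDNA can give several products ending at different positions, which would survive deduplication as distinct reads. I therefore wouldn't equate reads with original transcripts. That limits quantification, but detection in both aliquots still requires independent starting molecules.

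I also consider carryover, because a common fusion is just what a neighbouring sample or earlier library might contribute. It would have to reach both replicates substantially while sparing the benign and water controls. Contamination of the original RNA could do that, but nothing here suggests it, and this fusion occurs in roughly half of prostate cancers in many cohorts.

I would conclude that this tumour expresses a genuine TMPRSS2 exon 1 to ERG exon 4 fusion transcript, the familiar arrangement that puts ERG under androgen-responsive control. It very probably reflects a genomic rearrangement, although these reads don't locate the DNA breakpoint, distinguish deletion from insertion or translocation, or show what fraction of cells carries it. Junction RT-PCR on a fresh extract or ERG staining would provide independent confirmation, but I'd report the call as it stands.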